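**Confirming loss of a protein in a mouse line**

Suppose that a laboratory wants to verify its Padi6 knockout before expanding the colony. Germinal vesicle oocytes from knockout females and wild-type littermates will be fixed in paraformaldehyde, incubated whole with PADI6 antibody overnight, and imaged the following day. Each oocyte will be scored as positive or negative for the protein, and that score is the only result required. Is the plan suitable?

The staining schedule matters when the aim is to learn where PADI6 lies. In whole mouse oocytes fixed with paraformaldehyde, a night in primary antibody produces a spurious bright rim with a weak interior, and a night in buffer beforehand can do the same. This finding varies among laboratories, so a localization study should use an immediate one-hour incubation at room temperature and check it against overnight staining of the same batch.

Here, however, the score records only presence or absence. PADI6 remains detectable after overnight staining, and a wild-type oocyte counts as positive whether its fluorescence lies at the rim or fills the cytoplasm. Rearranging the work to fit into one day would not change the answer.

Process the two genotypes side by side with the same antibody dilution, include a control without primary antibody, and keep the imaging settings constant. Score the whole cell, edge included, against background, and draw no conclusion from the position of the signal. Go ahead with the overnight incubation as planned.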